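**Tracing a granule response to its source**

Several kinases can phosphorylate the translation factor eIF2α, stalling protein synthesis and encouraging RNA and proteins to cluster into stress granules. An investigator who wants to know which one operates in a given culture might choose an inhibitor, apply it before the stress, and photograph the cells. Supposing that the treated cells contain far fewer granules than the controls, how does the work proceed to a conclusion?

Measure eIF2α phosphorylation under exactly the conditions that remove the granules. Include vehicle, drug without stress, stress without drug and the two combined, normalizing to total eIF2α.

Photographs cannot substitute, because the signal and the granules can part company. Rat kidney NRK-52E cells given 5 μM C16, a PKR inhibitor, phosphorylate eIF2α fully under stress yet fail to build granules. Their nuclear proteins HuR and TIA-1 also move into the cytoplasm. How far this extends to other cells and drugs is uncertain, which is why each system needs its own comparison.

In parallel samples, score granules with endogenous YB-1 and divide HuR's mean nuclear brightness by its mean cytoplasmic brightness. A quotient below that of the paired drug-free control marks relocation. Where granules form normally, simply record this as a side effect.

Where granules disappear and phosphorylation persists, set aside reduced eIF2α signaling as the cause, with or without relocation, and explore whether a lower effective dose or target depletion clarifies matters. Where both diminish, confirm the target by knockdown or knockout, and then name the kinase.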